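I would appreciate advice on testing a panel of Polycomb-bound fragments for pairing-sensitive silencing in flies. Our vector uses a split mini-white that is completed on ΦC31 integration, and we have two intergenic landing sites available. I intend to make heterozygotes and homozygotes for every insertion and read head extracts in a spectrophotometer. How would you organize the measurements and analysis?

Put the empty reporter into both sites alongside your panel. At several intergenic sites, this kind of reporter alone gives homozygous adults several times to about ten times the eye pigment of heterozygotes. A fragment that holds that rise to twofold would look inactive if you expected simple doubling.

Why is the rise so large? Pairing may activate the reporter, or pigment could increase nonlinearly with expression. In the second case, repression unrelated to pairing could also raise a fragment's score, so a high score alone does not prove that pairing is responsible. You need the measured baseline under either explanation.

For each genotype, prepare replicate extracts of 30 to 50 heads from five-day-old adults of one sex, and subtract background. Divide each fragment's heterozygote/homozygote ratio by the empty reporter's ratio from its own site. A score close to 1 indicates little or no pairing-sensitive silencing, and higher scores are read as showing it. Present all four pigment values, since changes in heterozygotes move the score too. Keep any fragment that scores high at either site for follow-up.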